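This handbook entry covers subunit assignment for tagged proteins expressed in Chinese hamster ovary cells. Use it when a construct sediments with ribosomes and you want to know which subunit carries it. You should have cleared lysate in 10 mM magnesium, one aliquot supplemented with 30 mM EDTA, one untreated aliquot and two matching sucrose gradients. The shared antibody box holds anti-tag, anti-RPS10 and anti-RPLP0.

Most people would label the RPS10 lanes "small subunit" and the RPLP0 lanes "large subunit". Reserve that shortcut for untreated lysate. In human extracts, this EDTA treatment seems to release RPS10 more or less completely and RPLP0 in part. The evidence is qualitative and does not cover hamster cells, so proceed as follows.

1. Collect both gradients in full, starting with the loading zone, because released RPS10 is expected there, well away from 18S rRNA.
2. Extract RNA from part of each fraction and locate 18S and 28S. This is the decisive step, since unfolded subunits sediment slowly and may have lost their markers.
3. Confirm that polysome and 80S peaks have disappeared and rRNA is intact, to distinguish dissociation from degradation.
4. Blot every fraction next to input. Approve a marker only if it follows its rRNA, as other proteins, including RPL5, can also detach.
5. Compare the tag with the rRNA profiles. Treat a shift to the top as inconclusive, because even authentic subunit proteins can behave that way.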